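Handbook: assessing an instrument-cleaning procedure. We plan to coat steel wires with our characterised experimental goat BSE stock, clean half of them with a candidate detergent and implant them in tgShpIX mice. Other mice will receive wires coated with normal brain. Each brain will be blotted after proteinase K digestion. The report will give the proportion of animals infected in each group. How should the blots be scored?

Score each brain as positive or negative in the usual way. Band size becomes a problem when it is used to name an unknown isolate, because experimental goat BSE gives a scrapie-like 21K band in a minority of tgShpIX mice, and scrapie often gives 19K in bovine PrP and ovine VRQ mice. That task calls for transmission efficiencies across hosts as well as individual blots. Here the stock is already identified and the outcome is infection, which either band demonstrates.

1. Set the observation period and the rules for handling unrelated early deaths before starting. Applying the same rules to all groups keeps their proportions comparable.
2. Collect each brain at the humane endpoint or the scheduled end of observation. Include apparently healthy animals, because infection can precede clinical signs.
3. Code the samples and process each one separately. Coding keeps expectations out of the reading, and a pool cannot tell you how many animals were infected.
4. Digest equal amounts of tissue under the standard conditions, with known positive and negative brain in each run. These controls show that the blot detects PrPSc and that normal PrP has been digested.
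5. Mark a brain positive when it shows the characteristic protease-resistant PrP bands, whether the unglycosylated band is at 19K or 21K. Discarding 21K brains would undercount infections and could make the detergent look better than it is.
6. Repeat any faint or technically poor blot before breaking the code, so that doubtful lanes are settled without knowing the treatment.
7. Divide the number of positive animals by the number assessable in each group, and give a confidence interval, because small groups yield imprecise proportions.

Whatever causes the 21K form, it does not alter this count, and extra mouse lines would add nothing to it. Run the assay in tgShpIX mice as planned and report the infected proportions for cleaned, uncleaned and control wires.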